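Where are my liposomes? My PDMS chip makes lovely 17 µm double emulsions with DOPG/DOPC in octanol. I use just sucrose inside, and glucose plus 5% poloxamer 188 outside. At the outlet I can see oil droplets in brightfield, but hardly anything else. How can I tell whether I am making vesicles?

You are using 5% poloxamer without glycerol, which can tear membranes as the octanol leaves. Some labs lose almost everything and others have no trouble, for unknown reasons. Brightfield hides vesicles, so test a small batch with encapsulated calcein and fluorescent lipid. Filled rings mean success. Few rings against bright surroundings mean rupture, in which case try 0.1% w/v outside. Should oil caps then linger in your salt-free solutions, try confined flow around 1 mm/s, extra lipid or DOPG, or a one-minute spin at 2,000 × g. Those fixes reflect one setup, so image again afterward.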